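Dissolving a precipitated protein in 8 M urea unfolds it, which ought to ease its passage into mitochondria. For proteins with strong targeting signals, uptake can drop instead, probably because assisting factors from the original cell extract are lost along the way.

A sizing column can also undo an association. Salt shields the charges joining two proteins, dilution encourages them to part, and they appear unable to bind. In each case, handling creates a deficiency that gets blamed on the sample.

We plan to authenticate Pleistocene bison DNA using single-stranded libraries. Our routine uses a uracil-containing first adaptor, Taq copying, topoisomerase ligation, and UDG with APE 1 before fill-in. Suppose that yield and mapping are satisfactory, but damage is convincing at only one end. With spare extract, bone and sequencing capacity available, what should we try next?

A removal step lies between specimen and measurement, and such steps can consume sensitive components while robust indicators hold steady.

| Role | Import | Column | Library |
|---|---|---|---|
| Treatment | Precipitation and urea | Salt and dilution | Uracil excision |
| Casualty | Probably helpers | Protein contact | Deaminated cytosines |
| False verdict | Poor targeting | No binding | Doubtful antiquity |

The table cannot tell you which end suffers. It is an unexplained property of this protocol that digestion, even after copying, removes the 3′ C-to-T rise and spares the 5′ rise. More bone or more reads would reproduce the artefact.

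Remake the library from the same extract without UDG or APE 1. Substitute the abasic analogue dSpacer for the adaptor's uracil, ordering it HPLC-purified and 5′-phosphorylated, and amplify with a uracil-tolerant polymerase. Dimers remain suppressed, although less strongly at very low input, so include a blank and a dilution series. Authentic DNA should now show C-to-T climbing at both ends.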